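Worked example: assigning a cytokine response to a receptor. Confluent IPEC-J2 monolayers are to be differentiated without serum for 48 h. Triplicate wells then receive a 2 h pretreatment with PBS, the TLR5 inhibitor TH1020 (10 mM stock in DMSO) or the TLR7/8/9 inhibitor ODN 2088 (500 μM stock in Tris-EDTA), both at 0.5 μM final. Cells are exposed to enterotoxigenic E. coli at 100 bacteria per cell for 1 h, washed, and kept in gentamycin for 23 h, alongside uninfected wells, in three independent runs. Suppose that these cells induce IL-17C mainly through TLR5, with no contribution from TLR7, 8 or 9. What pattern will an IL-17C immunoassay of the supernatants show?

I start with the stimulus. Flagellin from the bacteria can engage TLR5 within the hour of exposure, and the following 23 h gives IL-17C time to accumulate while gentamycin prevents overgrowth.

Could the solvents move IL-17C themselves, given that the comparison wells receive only PBS? Taking TH1020 from 10 mM to 0.5 μM is a 20,000-fold dilution, leaving 0.005% DMSO, twenty times below the 0.1% that cells routinely tolerate. The ODN is diluted 1,000-fold, so standard Tris-EDTA contributes about 10 μM Tris and 1 μM EDTA. Against roughly millimolar calcium, that cannot loosen junctions, and the Tris will not shift the pH. Neither solvent is a credible mimic or mask.

I also wonder whether the TLR5 block will be complete. A dose of 0.5 μM is roughly in the range where TH1020 is half-maximally effective, so I expect some signalling to survive. Washing removes free inhibitor, but it also removes most bacteria and free flagellin, so the inhibitor covers the main period of stimulation. These points limit the size of the reduction without changing its direction.

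So I expect low IL-17C in uninfected wells, with or without inhibitors, and a clear rise in infected wells pretreated with PBS. Infected wells given ODN 2088 should show about the same rise. Those given TH1020 should show distinctly less IL-17C than either, though probably still more than the uninfected baseline.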